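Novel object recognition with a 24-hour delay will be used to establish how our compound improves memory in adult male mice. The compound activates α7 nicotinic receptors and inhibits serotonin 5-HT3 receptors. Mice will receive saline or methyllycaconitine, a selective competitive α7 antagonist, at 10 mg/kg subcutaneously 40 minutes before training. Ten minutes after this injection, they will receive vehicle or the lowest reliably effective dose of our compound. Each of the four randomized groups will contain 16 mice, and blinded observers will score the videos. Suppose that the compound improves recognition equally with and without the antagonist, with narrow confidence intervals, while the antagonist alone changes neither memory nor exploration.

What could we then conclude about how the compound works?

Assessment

The tempting reading is that α7 is dispensable and 5-HT3 inhibition does the work. Some objections to it fall away quickly. Every mouse gets two injections, so handling is matched, and the antagonist alone leaves exploration unchanged, so sedation is unlikely to distort the scores. Narrow intervals exclude a large overlooked reversal, and using the lowest effective dose makes it less likely that a ceiling conceals one.

The harder question is whether the antagonist groups actually had their brain α7 receptors blocked when it mattered. Methyllycaconitine is potent and 10 mg/kg is a substantial dose, so blockade during training is plausible. However, it enters the brain poorly and clears quickly in rodents, though results on how well systemic doses block brain α7 differ between laboratories. Training begins 40 minutes after injection, and the consolidation supporting 24-hour memory continues for hours afterward. Because the block is competitive, your compound could regain receptors as antagonist levels fall, and α7 agonists can improve memory at low occupancy.

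None of your four groups tests that possibility. An antagonist that does nothing alone is what you would see if baseline memory did not need α7, but also if the block were inadequate. Successful and failed blockade could therefore give the same four results. Even with a complete block, excluding one target would not establish the other, because nothing here isolates 5-HT3, and a metabolite or an unrecognized target could be responsible.

You could conclude that the compound improves recognition despite this methyllycaconitine regimen. That leans against a need for α7, but I am confident it does not establish the mechanism. Before calling the effect α7-independent, show that the same regimen abolishes the benefit of a selective α7 agonist with a similar duration of action in this task. Even then, 5-HT3 inhibition would remain your leading hypothesis, awaiting its own test.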